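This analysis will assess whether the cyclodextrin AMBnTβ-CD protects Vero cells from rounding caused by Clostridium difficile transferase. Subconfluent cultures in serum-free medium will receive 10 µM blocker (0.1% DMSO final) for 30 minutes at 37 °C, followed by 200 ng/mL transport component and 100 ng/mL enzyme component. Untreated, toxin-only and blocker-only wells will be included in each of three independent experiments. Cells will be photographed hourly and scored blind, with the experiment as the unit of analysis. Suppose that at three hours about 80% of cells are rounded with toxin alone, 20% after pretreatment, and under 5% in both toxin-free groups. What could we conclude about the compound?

Your toxin-only wells apparently lack the blocker's DMSO, so it is fair to ask whether the solvent could be protective. It would have to prevent three quarters of the rounding. At 0.1%, or about 14 mM, DMSO is generally well tolerated by Vero cells and far below the percent-level concentrations used to perturb membranes. Your blocker-only wells also show no morphological disturbance. Matching DMSO across wells is sensible, but solvent protection on this scale is implausible.

The cyclodextrin itself could have a second action, since some β-cyclodextrins extract cholesterol, which supports this toxin's entry. Serum-free medium would favour that. However, depletion normally takes millimolar methyl-β-cyclodextrin, hundreds of times your dose, so substantial extraction by 10 µM of this cationic derivative is unlikely. That dose is nevertheless in large excess over the low-nanomolar toxin components, which fits direct inhibition.

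Serum withdrawal and repeated trips to the microscope can also round cells, but the toxin-free groups limit that contribution to under 5%.

You could conclude that pretreatment with 10 µM AMBnTβ-CD substantially protects Vero cells against transferase-induced rounding at three hours, without causing appreciable rounding itself. The fall from 80% to 20% is 60 percentage points, or a 75% relative reduction (up to about 80% after subtracting background). This is consistent with blockade of the transport component's pore, although rounding alone does not identify the inhibited step. Your later photographs will show whether protection persists or intoxication is delayed.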